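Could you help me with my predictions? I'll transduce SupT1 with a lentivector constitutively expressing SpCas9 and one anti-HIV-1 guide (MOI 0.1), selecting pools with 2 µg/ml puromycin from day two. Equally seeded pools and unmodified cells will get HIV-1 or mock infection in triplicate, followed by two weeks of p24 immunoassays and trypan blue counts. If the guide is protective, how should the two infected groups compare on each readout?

Cas9 attacks HIV-1 DNA after reverse transcription, so a protective guide allows entry but reduces productive infection. That advantage compounds over successive rounds of spread.

If the experiment misled despite normal-looking controls, one explanation would be that Cas9 expression or selection had changed the cells. Slower growth could lower p24, but a defect large enough to mimic strong protection should appear in the mock counts. Those counts cannot reveal reduced permissiveness to HIV-1, which would take a non-targeting guide pool to detect. However, an MOI of 0.1 gives mostly single integrations, a pool averages out insertion effects, and T-cell lines generally tolerate Cas9. A many-fold nonspecific suppression is therefore unlikely.

The other event invisible to mock controls is viral escape, since repair of the cut can leave viable virus that the guide no longer recognises. This is plausible within two weeks with one guide, depending on the target and inoculum. It could make a final-day comparison look negative, particularly once the unmodified culture has died back. It is much less likely to erase the earlier separation, which the time course will capture.

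With a protective guide, the infected Cas9 pool should show lower, later-rising p24 and higher viable counts and percentage viability than infected unmodified cells. The unmodified cultures should show steeply rising p24, followed by falling live counts and more trypan-positive cells, probably with syncytia, while protected cultures stay closer to their own mock controls. The p24 difference should generally emerge before the survival difference. A late p24 rise in the protected pool would suggest escape or incomplete suppression without negating the earlier protection.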